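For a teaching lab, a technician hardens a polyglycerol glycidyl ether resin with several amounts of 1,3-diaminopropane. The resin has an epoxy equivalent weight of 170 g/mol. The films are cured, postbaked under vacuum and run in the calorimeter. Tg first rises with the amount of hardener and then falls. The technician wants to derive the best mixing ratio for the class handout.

Start from the bonds that form. Each amine hydrogen can open one epoxide. With too little hardener, epoxides are left over and the network is incomplete. With too much, the epoxides run out while amines are only partly reacted, leaving fewer branch points and more loose ends. Tg should thus be highest near one amine hydrogen per epoxide.

A falling Tg with this diamine needs a further explanation in acetoacetate networks, where bond exchange and stripping ought to correct an excess. There, singly attached diamine probably closes onto its own enamine, leaving a persistent six-membered aminal that does not crosslink. This resin, however, is a glycidyl ether. It forms no enamine, and its bonds to nitrogen are permanent, so ordinary epoxy stoichiometry applies.

The diamine has a molar mass of 74.1 g/mol and four amine hydrogens, giving 74.1/4 = 18.5 g per equivalent. The dose for 100 g of resin is 100 × 18.5/170 = 10.9 g. The handout should specify that amount and attribute the decline on either side to unbalanced stoichiometry.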